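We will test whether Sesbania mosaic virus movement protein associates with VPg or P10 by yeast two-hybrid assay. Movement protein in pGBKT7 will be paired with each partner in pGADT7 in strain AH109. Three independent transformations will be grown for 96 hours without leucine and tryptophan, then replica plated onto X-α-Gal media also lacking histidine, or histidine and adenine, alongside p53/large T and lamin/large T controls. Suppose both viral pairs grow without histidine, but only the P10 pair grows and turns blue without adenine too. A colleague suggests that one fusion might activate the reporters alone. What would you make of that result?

Your colleague's idea is most plausible for the movement protein, since a bait already sits on the promoter and only needs an activating surface. The p53 and lamin controls don't test that. However, both viral pairs contain the same bait. If it switched on ADE2 and MEL1 by itself, the VPg pair should also grow and turn blue without adenine. It doesn't, so strong bait autoactivation is a poor explanation for the P10 result.

The P10 fusion could instead act alone, but it already carries an activation domain, so what it would need is a way to reach the reporter promoters, by binding DNA or the Gal4 DNA-binding domain. That happens occasionally, but doing so well enough to drive all three reporters is much less likely than binding your bait.

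The concern has more force for growth without histidine alone. HIS3 is the more sensitive reporter in AH109 and can be slightly leaky, particularly with heavy replica transfer and no 3-AT. A clean lamin/large T patch would argue against general leakiness and carryover, but slight activation by your own bait could still produce the VPg pattern. A weak interaction would look the same.

I would read this as good evidence that movement protein associates with P10 in yeast, with a weaker, provisional signal for VPg. Autoactivation is unlikely to explain the difference between the pairs. Include movement protein with empty pGADT7 and each prey with empty pGBKT7, plus a short 3-AT series of roughly 1 to 10 mM. I expect these to leave the P10 result standing, and VPg counts as an interaction if it outgrows the bait-only control. Don't translate the difference directly into binding affinity, since fusion abundance and folding also affect reporter output.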